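Supposedly inert transfection controls can harm one cell line and spare another. In SerpinB2-knockout fibroblasts, normal huntingtin exon 1 lowers viability about as much as the disease-causing expanded form, while wild-type cells tolerate both. Once the knockout carries an "empty" GFP retroviral vector, even a plasmid expressing only the mCherry tag is toxic, while cells with SerpinB2 restored tolerate it. Dividing by such a control hides the toxicity it shares with the test construct, along with any rescue of that shared toxicity.

**What should I normalise to?**

Divide the viability for every construct, including controls, by that of the same line's wells given transfection reagent alone. For these fibroblasts, lipofect 200 ng of plasmid per well in 6-well plates, and measure dye exclusion by flow cytometry at 48 hours. The cost is a less well matched baseline, because reagent-only wells lack DNA and cannot be gated on the tag.

**How do I know whether other cells are affected?**

Before dividing by a control construct, compare it with reagent-only wells in each exact line, including empty-vector and rescued derivatives. Score all cells, including floating ones, at your final time point. Untransfected cells dilute toxicity, so confirm similar transfection efficiencies, high enough to reveal a loss. If the control harms any line, normalise to reagent-only wells and show control values beside any ratio. If it is harmless throughout, keep your usual normalisation. This detects the problem without identifying its cause.

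**Why do the controls kill cells?**

The sensitivity depends on SerpinB2 loss, possibly because impaired protein quality control makes extra protein dangerous. Sensitivity to transfected DNA remains an alternative. Reagent-only normalisation works either way.

Before blaming expression, repeat the check with extra wells receiving an equal amount of matched, equally pure promoterless plasmid. If only the expressing plasmid is toxic, try weaker expression. If both are, measure expression toxicity against the promoterless plasmid.

**How widely does this hold?**

The effect is established in immortalised SerpinB2-knockout mouse fibroblasts 48 hours after lipofection. The mCherry plasmid spares untransduced knockout cells and, in practical experience, wild-type cells. Run the check for other genes, cell types, vectors, tags or delivery methods.

**When is the usual ratio right?**

To ask whether the expansion adds toxicity within one line, compare expanded with normal huntingtin at similar expression. To compare lines, divide by the tag if it proves harmless in all of them. Otherwise, normalise to each line's reagent-only wells.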